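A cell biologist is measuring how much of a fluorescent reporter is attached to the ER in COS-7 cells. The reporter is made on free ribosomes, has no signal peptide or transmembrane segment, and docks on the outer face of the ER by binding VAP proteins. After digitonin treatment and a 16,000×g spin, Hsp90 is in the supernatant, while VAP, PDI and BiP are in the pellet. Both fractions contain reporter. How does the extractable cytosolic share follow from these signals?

Most people would first divide the supernatant signal by the total, and here that is correct.

In general, supernatant signal equals cytosolic protein plus protein enclosed in unpelleted vesicles. The second term matters for cargo that enters the ER lumen, and removing it takes a 100,000×g spin. This reporter has no way into the lumen, so the enclosed term is zero. Its membrane anchor, VAP, has also pelleted.

The supernatant S therefore represents extracted cytosolic reporter, and the pellet P represents retained reporter. With equal cell equivalents, the share is S/(S + P).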